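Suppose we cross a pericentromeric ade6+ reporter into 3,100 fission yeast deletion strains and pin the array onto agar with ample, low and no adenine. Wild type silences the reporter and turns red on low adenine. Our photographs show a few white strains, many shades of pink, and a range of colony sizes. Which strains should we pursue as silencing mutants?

Losing silencing raises Ade6 levels, which reduces red pigment and permits growth without adenine. Strong defects therefore show equally well either way. However, deletions may also alter pigmentation without raising Ade6, producing pink colonies that still need adenine. That explanation is untested, but expect intermediate growers to be roughly four times richer in known silencing genes than pinks.

So score growth without adenine as 1 (strong), 2 (intermediate), 3 (slightly above wild type) or 4 (wild type). Shortlist every 1 and 2, with no colour requirement or quota. Evidence is limited, so check each class's fraction of known genes yourself.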